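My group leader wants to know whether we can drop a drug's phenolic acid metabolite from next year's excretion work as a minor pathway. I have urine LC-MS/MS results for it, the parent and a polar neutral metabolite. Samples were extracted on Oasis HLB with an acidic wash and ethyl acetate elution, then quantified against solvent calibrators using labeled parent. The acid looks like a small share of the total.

Compounds in one extract can have recoveries that differ tenfold. This HLB procedure can lose nearly all of some phenolic acids, and labeled parent would not correct that, so my minor pathway could be a major one. Support for that is sparse, so I will test it. I will spike all three compounds into drug-free urine before and after extraction, in triplicate, on HLB and Bond Elut Plexa, taking the before/after area ratio as recovery. Plexa might lose the neutral metabolite instead. I will then choose a sorbent, set controls and remeasure with matching labeled standards before dropping anything.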